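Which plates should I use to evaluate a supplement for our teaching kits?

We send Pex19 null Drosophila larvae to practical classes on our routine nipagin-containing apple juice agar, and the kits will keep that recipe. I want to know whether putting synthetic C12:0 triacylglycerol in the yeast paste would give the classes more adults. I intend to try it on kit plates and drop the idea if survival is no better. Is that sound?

Yes, use the kit plates.

There is a known trap with this fat. In Pex19 nulls on apple juice agar, nipagin hides the survival benefit of synthetic C12:0 and C14:0 triacylglycerols. Anyone asking whether those compounds are biologically active should leave it out. You, however, are asking what your classes will get on a recipe that is staying as it is. A negative on that recipe answers you, whether or not masking lies behind it.

Here is how I would run it.

1. Take fresh plates from a normal kit batch, so that the test matches what students receive.
2. Blend 42 g of yeast with 10 ml of tap water. Keep some plain, make some up to 5% synthetic fat, and make some up to 5% coconut oil.
3. Give each paste five plates, with 25 first-instar mutants on each, and keep them under classroom conditions.
4. Do the same with a healthy strain. The synthetic preparation slightly depresses healthy flies' survival on standard plates, which is worth knowing about for a teaching kit.
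5. Note any microbial growth, then count the adults. Work out a survival fraction per plate, giving five replicates per condition.
6. Check the oil group first. It should take mutant survival from around one in five to around one in two, showing that your larvae can respond. Then compare the synthetic fat with plain paste.

You should expect the synthetic fat to bring no improvement. Record that outcome as "no benefit on nipagin-containing kit agar" so that nobody reads it as a general verdict on the compound. With that result and a working oil control, leave the synthetic fat out of the kits, with no need for a second run on different agar.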